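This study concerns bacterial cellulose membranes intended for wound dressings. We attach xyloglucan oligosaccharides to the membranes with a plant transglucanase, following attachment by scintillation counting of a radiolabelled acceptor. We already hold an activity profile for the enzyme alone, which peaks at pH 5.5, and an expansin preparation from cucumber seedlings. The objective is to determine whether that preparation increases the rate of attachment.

The primary analysis will estimate enhancement separately at pH 4.5, 5.5, 6.0 and 6.8. A comparison confined to the activity peak could give a false negative, because expansin stimulation can fade there while remaining substantial elsewhere. That expectation rests on a single, different protein pair, so we will not nominate a best pH beforehand.

Each pH, verified in mock mixtures, will have four reactions with expansin, four with matched buffer, and inactivated-enzyme blanks. Rates will be blank-corrected counts divided by an incubation time within the linear phase.

We will fit the model rate = pH + expansin + pH × expansin, treating pH as categorical. For each level we will report D = R(with) − R(without) and F = R(with)/R(without), where R is the mean rate, with confidence intervals adjusted for four comparisons. D guards against a large F produced by a small denominator. We will not pool across pH, since averaging would dilute a localised response.

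We will attribute enhancement to cellulose accessibility only if it increases with dose, requires enzyme, persists in excess albumin and disappears with soluble xyloglucan.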